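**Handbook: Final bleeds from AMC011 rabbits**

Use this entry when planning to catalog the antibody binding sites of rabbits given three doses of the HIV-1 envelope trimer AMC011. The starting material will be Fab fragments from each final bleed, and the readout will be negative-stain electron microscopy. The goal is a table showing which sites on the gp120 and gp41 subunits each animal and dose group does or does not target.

1. Map every rabbit separately on both AMC011 and the related AMC009 trimer. In these rabbits, AMC009 reveals gp41 responses that AMC011 misses, adding responses in a sizable minority of animals.
2. Reserve 2 mg of Fab per rabbit and double the imaging time. Both runs are needed, since AMC009 misses gp120 responses and some on gp41.
3. Incubate 15 µg of each trimer with its own 1 mg of Fab overnight. Run size-exclusion chromatography before imaging to remove unbound Fab.
4. Compare dose groups on each trimer and on the merged results, so readers can see which findings depend on the probe.
5. Present the merged sites as a minimum. Mark empty cells "not detected with these probes," because a blank map does not prove absence.

*Why would the vaccine's own trimer miss antibodies, and does the reason change the procedure?*

The cause is unsettled. Scarce antibodies might be hard to resolve beside dominant ones, or faint signals might vary between preparations, in which case repeating AMC011 could help as much. Either way, one AMC011 run falls short and adding AMC009 recovers responses, so run both.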